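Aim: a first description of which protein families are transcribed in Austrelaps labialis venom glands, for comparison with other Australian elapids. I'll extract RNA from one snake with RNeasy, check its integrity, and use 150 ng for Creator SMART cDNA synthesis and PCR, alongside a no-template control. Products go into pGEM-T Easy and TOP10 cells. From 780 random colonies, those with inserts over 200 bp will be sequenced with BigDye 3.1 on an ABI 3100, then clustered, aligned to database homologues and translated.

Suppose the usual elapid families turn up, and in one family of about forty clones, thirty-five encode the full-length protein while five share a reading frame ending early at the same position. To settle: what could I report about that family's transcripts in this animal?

SMART synthesis copies polyadenylated RNA into cDNA with common ends, PCR amplifies the whole pool, and each colony samples one molecule from it. Clone counts therefore roughly follow transcript abundance, with some bias towards short, easily amplified sequences.

Could the five clones descend from a single copying error? That would require the family to have started from very few templates. However, 150 ng of total RNA holds a few nanograms of mRNA, on the order of a billion molecules, and this family makes up about 5% of the library. Even with inefficient reverse transcription, it would enter PCR as something like a million cDNAs or more. An error in one, even in the first cycle, could not reach one clone in eight, and independent random errors would fall at scattered positions. Repeated slippage would need something like a long single-base run at the site, which the alignment would make obvious.

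With clean traces and a blank no-template control, I could report that this gland transcribes the family in two forms: a majority encoding the full-length protein and a minority predicted to encode a truncated one. I would give the counts as 35 and 5 of 40. The truncated share is about 12%, but sampling alone allows roughly 4–27%, so it is only a guide to abundance. I would also state whether a substitution, insertion or deletion creates the early stop, which conserved cysteines or functional residues are lost, and whether homologues from other Australian elapids share the change.

The finding applies to transcripts in this one snake. It leaves open whether the short form comes from an allele, a separate gene copy or alternative splicing, and whether its product reaches the venom. Both forms belong in the description of the gland.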